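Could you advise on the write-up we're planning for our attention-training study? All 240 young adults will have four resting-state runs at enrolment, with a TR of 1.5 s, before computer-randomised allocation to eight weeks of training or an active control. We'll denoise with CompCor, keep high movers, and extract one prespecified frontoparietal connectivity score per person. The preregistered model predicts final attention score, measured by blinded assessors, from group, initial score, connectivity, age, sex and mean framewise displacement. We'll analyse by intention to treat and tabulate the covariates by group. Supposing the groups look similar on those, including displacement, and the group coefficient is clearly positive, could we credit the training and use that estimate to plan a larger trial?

Your causal claim rests on the randomisation, so the question is whether anything in the analysis could undo it. Head motion is the natural suspect, since CompCor leaves some artefact behind and you are keeping high movers. At a TR of 1.5 s, breathing can also alias into the motion estimates, so similar displacement in the two groups would not prove that the connectivity scores are clean. But every scan precedes allocation, which means that whatever contaminates those scores cannot systematically depend on assignment. A noisy covariate may buy you less precision, but it should not manufacture a group effect.

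Contamination would matter if you interpreted the connectivity coefficient as evidence about neural mechanisms, which your question does not require. Nor is there a danger of adjusting away part of the benefit, because all the covariates are measured before training. Chance imbalance is handled by the prespecified adjustment and reflected in the standard error, so the baseline table is descriptive and your conclusion does not depend on the groups looking alike.

Practice effects and regression to the mean should act on both arms, while blinded assessors and an active control limit scoring bias and expectation effects. Substantial, unequal loss of final scores could still bias the result, even under intention to treat, but nothing you describe suggests it, and your usual participant flow report will show it. For planning, 120 people per arm gives a 95% interval of roughly a quarter of a standard deviation on either side, probably narrower after adjustment, so the estimate will be useful but imprecise.

Yes, you can credit the training with improving this attention score relative to the active control, and I would run the analysis exactly as preregistered. Report the adjusted difference with its confidence interval, and use both, together with the smallest benefit you would consider worthwhile, to size the larger trial.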